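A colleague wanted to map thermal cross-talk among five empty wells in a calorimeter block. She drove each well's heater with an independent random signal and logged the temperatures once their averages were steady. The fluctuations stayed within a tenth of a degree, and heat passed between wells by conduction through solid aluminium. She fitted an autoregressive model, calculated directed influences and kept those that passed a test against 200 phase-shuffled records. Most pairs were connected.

Review: A crowded network deserves suspicion when some couplings might be nonlinear, because linear models can then invent links that survive shuffling. Over this tiny temperature range, however, conducted heat flow is proportional to temperature difference. With random heating, the block is a linear stochastic system, and widespread cross-talk through shared metal is plausible. Her analysis is appropriate, and she can report the map. Such measures have a mixed record across laboratories, so the routine check of running her code on a simulated block with known connections is still worthwhile.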